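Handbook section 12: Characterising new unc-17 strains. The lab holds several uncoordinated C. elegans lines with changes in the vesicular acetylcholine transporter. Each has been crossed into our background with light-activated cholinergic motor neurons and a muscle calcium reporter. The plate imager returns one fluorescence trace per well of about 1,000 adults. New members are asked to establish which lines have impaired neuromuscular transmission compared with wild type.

1. Record a baseline, then hold blue light on for 120 seconds. Sustained demand exposes loading defects, presumably by exhausting usable vesicles.
2. Subtract the baseline and blue-light offset, then calculate N(t) = ΔF(t)/ΔF(peak). This isolates the decline.
3. Average N(t) over a late window, trying 90–120 seconds. Values below wild type indicate fatigue. This index is untested, so validate it on fresh controls.
4. Never clear a line because its peak is normal. Even severe loading defects can peak normally, probably because muscle becomes more excitable.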